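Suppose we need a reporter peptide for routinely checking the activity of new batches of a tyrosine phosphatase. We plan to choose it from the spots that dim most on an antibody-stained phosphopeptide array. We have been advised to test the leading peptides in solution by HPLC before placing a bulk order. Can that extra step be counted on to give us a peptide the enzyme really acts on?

Yes. A peptide that forms dephosphorylated product in that test is a substrate under those conditions, as follows from how each signal arises.

A spot's intensity depends both on how much phosphopeptide remains and on how well the antibody stains it. The array score, 1 − (treated signal / buffer signal), rises when either falls. Choosing the highest score could thus leave you with a reporter that no batch will turn over.

HPLC separates the starting peptide from its product and measures each without an antibody. Product that grows with time therefore demonstrates the reaction itself. The phosphatase XopH, for example, does dephosphorylate its top array hit in solution. Each confirmation applies to the peptide tested, so test every one you might buy.

Incubate the leaders at 0.5–50 µM, with a known substrate and a randomly selected non-hit in parallel. Quench at several points from 1 to 120 minutes by bringing trifluoroacetic acid to 1%, and quantify both forms. If only the known substrate reacts, move down the candidate list. If a candidate gives clear, increasing product, order it as your reporter.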